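At 16,000 × g, clusters of the alpha form of the enzyme CaMKII drop into a pellet, while most beta clusters stay in solution, probably being smaller or less dense. I would have said that beta cannot cluster, but ultracentrifugation brings it down.

I also read about embryonic neurons grown on stripes of a guidance protein. The usual coating drives one population away and leaves another evenly scattered, probably signalling too weakly to stop it. Five times more makes those cells gather. Each time, a difference of degree passes for a difference in kind.

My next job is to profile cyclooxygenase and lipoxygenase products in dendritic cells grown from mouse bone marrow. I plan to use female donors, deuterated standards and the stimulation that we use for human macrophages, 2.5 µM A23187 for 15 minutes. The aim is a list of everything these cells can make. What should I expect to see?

I would be letting one setting, validated elsewhere, decide what counts as absent, and whatever needs a harder push would drop off the list. The ionophore is my gentle spin or thin coating, and the dendritic cells could be my beta form. So I suspect that I would see the abundant products, miss some minor ones and underrate the cells.

I can't be sure, because what I know concerns their neighbours. In polarised mouse marrow-derived macrophages, A23187 can be a weak trigger, and sterile-filtered Staphylococcus aureus-conditioned medium can give substantially more products. Even there, labs differ, and sustained activation is only a proposed explanation. Nor do I have grounds for just multiplying the ionophore dose, as the stripes might suggest.

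I'll split one preparation between ionophore and ready-made conditioned medium, 1% for 3 hours at 37 °C, with matched vehicles, a cell-free blank and a viability check. If the medium induces products that ionophore misses, I'll use it to build the list.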